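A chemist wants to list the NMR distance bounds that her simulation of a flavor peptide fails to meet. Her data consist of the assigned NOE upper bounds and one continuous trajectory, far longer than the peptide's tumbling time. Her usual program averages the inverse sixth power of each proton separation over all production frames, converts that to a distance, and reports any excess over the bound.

NOE signals add across conformations, giving an effective distance R = ⟨r^−6⟩^(−1/6). With n equal-length runs whose effective distances are Rᵢ, this becomes R = [ΣRᵢ^−6/n]^(−1/6). Scoring those runs separately can inflate violations, because close contacts in one cannot compensate for their absence in another.

She has one trajectory, averaged in full. Setting n = 1 gives R = R₁, exactly what her program calculates. She should run it as usual, list max(0, R − bound) for each pair, and give the largest entries the customary assignment check.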